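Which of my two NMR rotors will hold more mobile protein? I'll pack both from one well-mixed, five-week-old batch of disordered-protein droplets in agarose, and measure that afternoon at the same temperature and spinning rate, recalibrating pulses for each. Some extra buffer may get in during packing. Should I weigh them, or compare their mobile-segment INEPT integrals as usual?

Best answer: Most people would worry about unequal pulse performance, but your recalibration covers that.

The subtler issue is ranking amounts by a signal that also responds to something else, which favours whichever sample has more of that extra trait. In visual search, distractible people can look better at learning to ignore distractors simply because they have more to suppress.

Here the trait is motion. Droplets can form solid within hours, yet their INEPT can rise and sharpen over weeks, even after the rigid-segment signal plateaus, probably through faster tumbling. Reports are mixed, so ageing studies should check, fitting the two signals separately.

To distort your ranking, though, mobility must differ between rotors. Yours share a batch, age and temperature. Weighing would also count the stray buffer, so compare INEPT integrals and take the larger.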